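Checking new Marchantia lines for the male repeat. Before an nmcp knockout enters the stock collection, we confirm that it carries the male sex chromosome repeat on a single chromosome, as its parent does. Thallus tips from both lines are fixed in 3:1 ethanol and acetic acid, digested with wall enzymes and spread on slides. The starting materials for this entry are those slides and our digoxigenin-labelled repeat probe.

Use the standard spread protocol. Formaldehyde fixation can suppress a repeat's FISH signal in nmcp nuclei while wild type still works, which matters when preparing fixed nuclei for sorting. These slides were made with ethanol and acetic acid, which do not create those crosslinks, so no formaldehyde series is needed.

1. Choose slides with well-separated chromosomes and little cytoplasm, because overlaps and debris obscure the signal.
2. Treat with RNase, rinse and dehydrate through ethanol. Removing RNA reduces background.
3. Denature the probe and chromosomes, then hybridize overnight at 37 °C in a humid chamber so the slides cannot dry out.
4. Wash and apply the anti-digoxigenin antibody to both lines together. The parent shows whether the reagents worked, and a slide without probe shows the background.
5. Counterstain with DAPI and count labelled chromosomes in several complete spreads, since broken cells can lose chromosomes.
6. Accept lines that match the parent. Record presence and chromosomal location only, because spreading destroys the three-dimensional arrangement of the nucleus.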